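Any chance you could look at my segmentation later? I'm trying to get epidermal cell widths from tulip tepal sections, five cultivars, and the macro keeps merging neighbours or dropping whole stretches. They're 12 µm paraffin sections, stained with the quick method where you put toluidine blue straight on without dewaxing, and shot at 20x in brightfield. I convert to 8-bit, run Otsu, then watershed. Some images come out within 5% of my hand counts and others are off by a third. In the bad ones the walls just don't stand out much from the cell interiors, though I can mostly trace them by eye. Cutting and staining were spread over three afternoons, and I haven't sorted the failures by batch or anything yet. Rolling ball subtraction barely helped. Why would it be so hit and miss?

My best bet is uneven staining through the wax. Tepal pigment may also survive embedding and, since you don't dewax, darken the interiors in some cultivars. With weak wall contrast, Otsu's single threshold loses walls, and watershed can't restore them. Rolling ball mainly corrects background.

Sort the failures by afternoon and cultivar, and check an unstained wax section from a bad block for coloured interiors. Then dewax and rehydrate spare sections, which should help with either cause. Stain with 0.05% toluidine blue at about pH 4.4 for one to two minutes and time the rinse. Air-dry before mounting, since ethanol strips the dye. If that works, stain all five cultivars together. If interiors still compete, try calcofluor white under fluorescence.

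For existing images, use the red channel with a local threshold or MorphoLibJ's Morphological Segmentation. Failing that, divide traced epidermal length by your hand count for mean width.

Paste the macro with a good and a bad image and I can take a look.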